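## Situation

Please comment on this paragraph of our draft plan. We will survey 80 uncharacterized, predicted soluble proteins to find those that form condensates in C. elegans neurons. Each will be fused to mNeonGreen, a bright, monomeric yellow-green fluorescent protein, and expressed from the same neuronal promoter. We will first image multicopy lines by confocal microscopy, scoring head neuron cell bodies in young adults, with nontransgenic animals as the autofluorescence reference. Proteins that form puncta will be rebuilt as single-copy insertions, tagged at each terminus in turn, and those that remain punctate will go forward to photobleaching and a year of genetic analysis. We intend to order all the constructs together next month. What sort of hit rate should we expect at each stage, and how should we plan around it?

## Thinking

Your hit rate depends on how many puncta come from the candidates and how many come from the way you display them. Multicopy expression can drive soluble proteins into clusters, but your single-copy stage addresses that. Tagging each terminus addresses a blocked targeting signal or interaction surface. Nontransgenic animals account for autofluorescence, so I would not add anything for those problems.

What survives every stage is mNeonGreen itself. Being monomeric makes tag-driven oligomerization less likely, but says little about its fate inside a worm neuron. Fluorescent proteins can resist degradation and accumulate in endosomes or lysosomes after their fusion partners are digested. I know this best as a problem with red proteins, and acidity should dim mNeonGreen more, so it is a risk here and not an established fact. Still, a bright tag could leave visible spots. They could persist at single copy and at either terminus, and nontransgenic animals would never show them. Photobleaching might then suggest an immobile condensate when you were actually bleaching a vesicle.

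If the tag behaves, my rough guess is that a quarter to a half of the multicopy lines will show puncta, with perhaps five to ten proteins surviving single-copy testing and only a few showing convincing condensate behaviour. Those figures are planning guesses. If the tag makes puncta, most of the 80 could score positive and many could pass the rebuild, so apparent confirmation would tell you very little. Discovering that after one bulk order would be expensive.

I would therefore make the order conditional on a small pilot, started now. Express mNeonGreen alone and fused to a known diffuse protein from your promoter, at multicopy and single-copy levels, and score the same neurons at the same age. If these stay diffuse, order all 80 as planned. If they form puncta, switch to an unrelated tag, such as monomeric EGFP, that passes the same test. I am unsure which result you will get, but confident that it is worth delaying the order a few weeks to find out.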